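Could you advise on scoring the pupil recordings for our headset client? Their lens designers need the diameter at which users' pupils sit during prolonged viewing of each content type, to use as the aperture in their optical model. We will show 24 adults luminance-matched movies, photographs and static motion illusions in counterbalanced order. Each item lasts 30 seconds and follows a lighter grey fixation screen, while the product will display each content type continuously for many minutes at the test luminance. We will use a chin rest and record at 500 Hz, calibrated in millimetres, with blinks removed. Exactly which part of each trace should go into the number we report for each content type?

Start with what the number must represent, which is a pupil that has adapted to the content over minutes. Your trials begin with a pupil adapted to a lighter screen. When the darker content appears, the pupil has to widen, and it may first constrict briefly in response to the new pattern or motion. Averaging all 30 seconds would include this transition and tend to underestimate the aperture.

You might expect luminance matching and counterbalancing to take care of that. They make the comparison fairer, but every trial still starts with the same step down in brightness, so its effect does not average away. The onset response may also differ between content types. Subtracting the fixation baseline would not help, because the designers need an absolute diameter.

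Next, consider how much to discard. Widening is slower than constriction, with most of it occurring over several seconds and a smaller tail lasting longer. Dropping just the first second or two would leave much of that recovery in your average. Starting at 20 seconds is safer, and still leaves ten seconds per item to smooth natural fluctuations. Your chin rest, calibration and blink removal already cover the main routine measurement problems.

Finally, a pupil can keep drifting over minutes as the retina adapts and interest fades. No window in a 30-second recording can measure that, so the late portion is your closest available estimate.

Use only seconds 20 to 30 of each item. Average the valid samples in millimetres, without baseline subtraction, then average across items within each person and across people for each content type. I am confident this window suits your purpose. Tell the client that it estimates the settled diameter, with some risk of further drift over many minutes.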